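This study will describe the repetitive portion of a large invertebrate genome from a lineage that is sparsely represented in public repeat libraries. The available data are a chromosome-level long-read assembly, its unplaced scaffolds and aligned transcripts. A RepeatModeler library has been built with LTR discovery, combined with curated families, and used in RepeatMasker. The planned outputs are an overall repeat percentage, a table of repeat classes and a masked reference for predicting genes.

Both the percentage and the mask will incorporate a dedicated tandem search. The completed steps favor interspersed elements and short motifs, and may therefore miss most tandem sequence. Because the size of this gap is poorly documented across species, no fixed adjustment will be assumed.

Interspersed repeats will be hardmasked in a temporary copy, whose scaffolds will be searched with Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`). The period limit will become 2000 if that appreciably increases coverage on one chromosome. After conversion to zero-based BED and merging, we will calculate:

Repeat fraction = length of (tandem intervals ∪ RepeatMasker intervals) / assembly length.

Newly covered tandem bases will be tabulated separately, and `bedtools maskfasta -soft` will apply the full union to the original assembly.

Class percentages will be presented as ranges across this pipeline and HiTE, even if their interspersed totals agree. Labels predicted for unknown families will remain provisional.

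Final checks will cover residual periodicity and masking of transcript-supported coding exons. Unplaced scaffolds will be summarized apart, with long, repeat-poor ones screened for bacterial origin before inclusion.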